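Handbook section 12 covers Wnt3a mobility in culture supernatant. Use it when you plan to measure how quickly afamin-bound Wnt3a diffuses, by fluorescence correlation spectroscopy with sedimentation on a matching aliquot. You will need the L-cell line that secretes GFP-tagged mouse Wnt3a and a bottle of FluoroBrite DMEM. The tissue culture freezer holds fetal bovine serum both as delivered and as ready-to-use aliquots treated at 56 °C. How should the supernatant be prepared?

1. Culture with 8% as-delivered serum. The heated aliquots yield less afamin complex, so your measurement would mostly reflect large assemblies.
2. If only heated serum remains, titrate purified human afamin into the culture, because this increases the complex.
3. Allow for a mixture when fitting diffusion. Even unheated serum gives only about a third of the sedimentation signal at 7 S and about half in large assemblies.
4. Report the slow component as well as the complex, since large Wnt3a assemblies still signal.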